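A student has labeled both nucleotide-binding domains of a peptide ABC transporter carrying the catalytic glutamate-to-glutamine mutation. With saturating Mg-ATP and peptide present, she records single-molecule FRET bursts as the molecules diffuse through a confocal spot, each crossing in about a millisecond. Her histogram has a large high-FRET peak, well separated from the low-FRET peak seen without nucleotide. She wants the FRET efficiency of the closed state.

Each burst samples one molecule briefly, so the histogram reflects how abundant each state is. For a closed lifetime τ, the chance of opening during a crossing of length t is 1 − exp(−t/τ), or roughly t/τ. Such mutants can reopen as quickly as wild type, so a reference needed for minutes requires comparing dwells and occupancy with vanadate-trapped wild type. Here, however, t is a millisecond, and even a one-second lifetime affects only one closed burst in a thousand. She should use the mutant, apply the usual intensity corrections and fit the peak's center.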